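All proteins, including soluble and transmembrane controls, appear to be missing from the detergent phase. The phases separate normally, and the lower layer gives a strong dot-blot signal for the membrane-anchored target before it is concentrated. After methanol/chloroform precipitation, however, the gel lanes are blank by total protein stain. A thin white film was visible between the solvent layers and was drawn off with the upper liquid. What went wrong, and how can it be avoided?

The white film was your protein. In methanol/chloroform precipitation, protein collects at the interface and only pellets after a second methanol addition, so it was discarded with the upper layer.

Next time, proceed as follows:

1. Dilute the detergent phase to 100 µl with cold water. Add 400 µl methanol, 100 µl chloroform and 300 µl water, vortexing after each.
2. Spin at about 14,000 g for 2 minutes.
3. Remove the upper layer with a fine tip, leaving 1 to 2 mm above the interface, even if no film is visible.
4. Add 400 µl methanol, mix gently and spin for 5 minutes with the hinge outwards to locate the pellet.
5. Remove the liquid, air-dry briefly and dissolve in SDS sample buffer at 70°C for 10 minutes. Overdried pellets dissolve poorly.

Keep the removed liquids until you have seen the gel. If you still have the original upper layer, add an equal volume of methanol and spin it, as the film may be recoverable.

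Practise with 10 µg BSA in the same detergent buffer, running an unprecipitated equivalent alongside. If the film remains hard to avoid, use four or more volumes of cold acetone for an hour at −20°C, which gives a pellet directly. Soluble controls should still appear mainly in the aqueous phase.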